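Cells can have plenty of the obvious ingredient and still lack something they need to use it, and we then underrate them. I'd like you to keep two examples in mind.

In oxygen-limited fermentors, a Corynebacterium mutant unable to make lactate grows poorly when urea is left out, so an excellent producer can be rejected as sickly. Urea restores its growth, possibly by providing nitrogen or carbon dioxide.

Similarly, some Malassezia yeasts make little pigment on a bare Tween agar despite being given the precursor, tryptophan. They color well on fuller media, perhaps because those provide sulfur. Each time, the recipe conceals an ability.

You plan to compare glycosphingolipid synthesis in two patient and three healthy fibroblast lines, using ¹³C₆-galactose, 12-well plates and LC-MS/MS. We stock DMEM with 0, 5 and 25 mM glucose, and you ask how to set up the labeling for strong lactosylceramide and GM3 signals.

Two of those bottles would favor your precursor by withdrawing another nutrient, which can slow the whole assembly line. Like the yeast with its tryptophan, your cells would have galactose but probably too little fuel and building material. Even healthy lines might look deficient. Although the evidence is only qualitative, both leaner media reportedly label much worse, contrary to what tracer dilution predicts.

Please take the 25 mM bottle. Plate about 100,000 cells per well, add fresh growth medium with 2.5 mM tracer the next day, and collect several times between 7 and 38 hours. Measure M+12 as well as M+6, and expect it to make up over 70% of both labeled lipids despite all that glucose.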